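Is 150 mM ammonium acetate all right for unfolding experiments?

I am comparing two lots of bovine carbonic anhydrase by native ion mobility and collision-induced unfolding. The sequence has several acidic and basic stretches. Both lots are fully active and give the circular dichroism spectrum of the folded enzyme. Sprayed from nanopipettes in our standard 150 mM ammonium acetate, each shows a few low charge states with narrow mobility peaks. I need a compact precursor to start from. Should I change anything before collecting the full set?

Keep your 150 mM ammonium acetate and collect the data as planned.

The buffer would need rethinking if you had a disordered chain held compact by attraction between oppositely charged regions. Dissolved ions, including ammonium and acetate, screen that attraction. Such a chain opens in solution and sprays as more highly charged, extended ions, so you would drop to about 20 mM to enrich its compact forms.

Your enzyme is folded, as its activity and circular dichroism show. A packed hydrophobic core and hydrogen bonds maintain its shape, and screening its charged stretches at this concentration will not open it. The usual procedure applies.

1. Exchange both lots into the same batch of buffer and match their protein concentrations.

2. Use one emitter size and the same gentle source settings throughout, so that neither lot starts to unfold before you activate it.

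3. Record mobility for every charge state and calibrate it to collision cross section. For an overall comparison, scale each distribution to unit area, multiply it by that state's fraction of the total protein signal, and add the results.

4. Pick an intense, low charge state with a compact mobility peak. Select that same state for both lots, because the amount of charge affects how an ion unfolds.

5. Raise the collision voltage in equal steps, recording mobility at each, and plot the distributions against voltage.

6. Repeat with fresh emitters, alternating between lots. Compare the voltages at which the transitions occur, and judge any difference against the scatter among repeats.

The narrow peaks and small set of low charge states you already see are what a folded protein should give. You have a suitable precursor, and diluting the buffer is unnecessary.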